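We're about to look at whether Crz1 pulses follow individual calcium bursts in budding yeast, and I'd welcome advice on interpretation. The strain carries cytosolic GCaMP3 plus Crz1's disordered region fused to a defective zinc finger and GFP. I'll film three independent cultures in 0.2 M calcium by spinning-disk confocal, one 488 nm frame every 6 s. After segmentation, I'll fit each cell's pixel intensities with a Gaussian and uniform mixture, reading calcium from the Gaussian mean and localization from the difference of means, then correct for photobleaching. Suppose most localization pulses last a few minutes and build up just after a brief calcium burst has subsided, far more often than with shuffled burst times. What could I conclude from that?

With both reporters in one channel, I would first ask whether the fit could turn a calcium burst into apparent localization. GCaMP3 brightens the cell broadly, moving the main Gaussian, whereas nuclear entry brightens a small subset of pixels. Any leakage between those estimates would occur in the frames containing the burst. Your pulses build after it has subsided and last for minutes, spanning tens of frames, while GCaMP3 switches off within about a second of calcium falling. Crosstalk therefore cannot reasonably account for them, and gradual bleaching would not align with bursts either.

The lag makes biological sense, because calcineurin must dephosphorylate the reporter before it accumulates, and rephosphorylation and export take longer still. The shuffled comparison shows that the pairing exceeds coincidence.

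If the pattern holds across your three cultures, you can conclude that most localization pulses follow individual calcium bursts, as expected if bursts trigger them. It also indicates that the disordered region can convert a brief calcium signal into a longer nuclear pulse without a functional DNA-binding domain.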